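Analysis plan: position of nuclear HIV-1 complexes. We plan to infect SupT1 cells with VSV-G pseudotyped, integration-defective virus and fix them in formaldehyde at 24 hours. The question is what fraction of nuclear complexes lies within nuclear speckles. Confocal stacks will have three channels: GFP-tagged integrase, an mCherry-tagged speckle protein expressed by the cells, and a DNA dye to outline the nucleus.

Sample preparation depends on whether any readout needs an antibody to reach capsid protein (CA). In SupT1 and activated primary CD4+ T cells infected with this kind of virus, nuclear CA is present but stains weakly or not at all after routine preparation. Efficient staining takes both 15 µM PF74 for 2 hours before fixation and 10 minutes of ice-cold methanol afterward, although either treatment suffices in HeLa-derived cells.

Our three signals come from two fluorescent proteins and a dye, so antibody access has no bearing on them. Adding PF74 would also compromise the measurement, because at that dose it can move complexes out of speckles, as well as open capsids and expose viral DNA.

We will therefore use ordinary formaldehyde fixation, with no PF74 and no methanol. Nuclei, speckles and integrase spots will be segmented in three dimensions, each on its own channel. A nuclear complex will count as inside a speckle when its center falls within the speckle boundary, and we will report that fraction for each independent infection.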